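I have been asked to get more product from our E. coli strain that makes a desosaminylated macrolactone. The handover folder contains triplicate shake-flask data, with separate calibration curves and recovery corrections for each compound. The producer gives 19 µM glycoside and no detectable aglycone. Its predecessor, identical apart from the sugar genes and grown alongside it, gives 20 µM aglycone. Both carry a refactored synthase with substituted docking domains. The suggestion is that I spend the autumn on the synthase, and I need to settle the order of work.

Is the synthase the right target? The missing aglycone peak cannot tell me that by itself. Adding a TDP-deoxysugar pathway can collapse total polyketide output while leaving conversion complete. When that happens, deleting the competing sugar genes rmlC, wecDE and vioAB comes first.

I can check with what is in the folder. In molar units, R = (glycoside + remaining aglycone) / (aglycone from the strain without sugar genes). Here that is 19/20, or 0.95, and calibration and recovery are already accounted for. The sugar pathway costs almost nothing and handles everything the synthase delivers. I will go ahead with the synthase work.

First, I will restore the native docking domains in one derivative. In another, I will introduce an editing thioesterase at several expression levels, since it needs tuning. I should expect modest gains, probably less than twofold from each, and only my own cultures will show whether they help this synthase.

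Second, I will make sure the calibration covers the higher concentrations and dilute any extract that exceeds it. I will keep the separate curves and recovery checks, because the amino sugar changes both ionization and partitioning.

Third, I will grow each derivative beside its parent in biological triplicate, with the same medium, induction and harvest time. I will select on absolute glycoside titre, since that is what I have been asked to raise.

Fourth, I will combine the changes that help and test the combination against the better single change.

I will also put the successful changes into the predecessor so that I can recalculate R with a matched pair, as a faster synthase might eventually outrun the sugar supply. Nothing in the present data calls for sugar pathway deletions, so I will start designing the docking domain constructs tomorrow.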